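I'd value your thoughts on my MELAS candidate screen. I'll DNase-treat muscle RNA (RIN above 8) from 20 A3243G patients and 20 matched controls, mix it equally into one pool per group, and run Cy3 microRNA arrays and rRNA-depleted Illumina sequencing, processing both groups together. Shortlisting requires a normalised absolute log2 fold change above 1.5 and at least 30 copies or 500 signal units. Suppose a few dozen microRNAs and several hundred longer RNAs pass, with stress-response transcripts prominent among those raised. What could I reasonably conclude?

You could conclude that you have a reasonable shortlist of RNAs that differ between these patient and control pools, with a pattern suggesting a stress response in A3243G muscle. That is what a candidate screen is meant to deliver.

Could the arrays or sequencing have manufactured the list? They would have to distort one pool relative to the other by about 2.8-fold. Probe affinity, GC content and transcript length affect the same RNA similarly in both pools, so those biases largely cancel in the ratio. Your RNA is intact and DNase-treated, the groups are processed together, and a single dye avoids dye bias. Counting noise at 30 reads is roughly 20%, well below your cutoff. A few borderline hits may be spurious, but measurement error is an unlikely explanation for the list as a whole. The pattern also makes sense, since impaired mitochondrial translation is a natural trigger for stress signalling.

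With one pool per group, what you have is essentially a ratio of averages, so I'd report fold changes without patient-level P values. Whether a given change is shared by most patients or driven by a few is a question for the next stage.

I'd keep an aliquot of each person's RNA before pooling, rank candidates by fold change, abundance and biological relevance, and take the best into RT-qPCR on all 40 individual samples.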